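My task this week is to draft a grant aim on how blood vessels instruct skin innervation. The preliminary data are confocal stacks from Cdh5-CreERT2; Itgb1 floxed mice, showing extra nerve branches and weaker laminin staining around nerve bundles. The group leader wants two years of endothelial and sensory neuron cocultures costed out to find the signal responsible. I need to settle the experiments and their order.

A quick draft would commit two years to endothelium when the mice only implicate Cdh5-expressing cells. Those include perineurium, which has enough VE-cadherin expression for this driver to work. Receptor loss in that sheath can lower laminin and increase branching. The evidence is narrow and may not extend to Itgb1, but our cocultures would omit a credible culprit.

So I'll make locating the requirement the first milestone. We'll use our induction schedule with a reporter, look for labeled CD31-negative layers surrounding neurofilament bundles, and test reporter-sorted perineurial cells for Itgb1 expression and loss.

Most of the early budget goes to two crosses. One uses an endothelial driver that we verify leaves sheaths unrecombined. The other uses Krt19-CreERT, with branching counted per reporter-positive nerve against hair-stage-matched reporter controls. That line also deletes in follicles, so I must include follicle histology and cycling. Its low coverage means normal nerves wouldn't clear the perineurium.

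Cocultures go ahead if the endothelial cross reproduces the defect. If the Krt19 cross does, we pursue sheath matrix, and if both do, we follow both.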